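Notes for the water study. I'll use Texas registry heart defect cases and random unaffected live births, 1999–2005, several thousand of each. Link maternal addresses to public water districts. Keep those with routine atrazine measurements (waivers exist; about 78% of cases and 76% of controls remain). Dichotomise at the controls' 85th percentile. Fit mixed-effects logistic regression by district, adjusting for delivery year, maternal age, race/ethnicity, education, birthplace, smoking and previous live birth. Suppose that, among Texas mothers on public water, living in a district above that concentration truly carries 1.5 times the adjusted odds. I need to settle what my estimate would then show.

I'll follow the exposure from the water to the odds ratio. Atrazine runs off seasonally, degrades, is partly removed in treatment, and may never be swallowed by someone who drinks bottled water. That would matter for an effect of ingested dose, but the supposed 1.5 belongs to living in a district above the cutoff, so differences in consumption are already built into it.

Next, districts without measurements drop out, and their mothers may well differ from the rest. To bias the odds ratio, though, retention must depend jointly on exposure and case status, or the effect must differ substantially in those districts. Waivers generally go to supplies at low risk of contamination and are granted without regard to birth outcomes, so I mainly lose unexposed cases and controls in proportion. If all the excluded mothers were unexposed, about 11% of the original controls would be exposed, and an odds ratio of 1.5 would predict roughly 77% of cases retained against 76% of controls. That is close to what I have. It doesn't prove there is no bias, but erasing the association would take a one-third distortion in the selection odds, and I see no plausible source for that.

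Then comes the linkage. A delivery address may differ from the address when the heart formed, and sparse sampling may put borderline districts on the wrong side of the cutoff. Many moves stay within a district or exposure category, and these errors should be similar for cases and controls. Even mislabelling a fifth of the exposed group would only pull 1.5 down to roughly 1.4.

I therefore expect an adjusted odds ratio near 1.5, perhaps slightly lower. With 3,000 per group, a rough 95% interval is 1.3 to 1.7 before district clustering, which will widen it, particularly if few districts are exposed. The study should probably detect the association, which I'd report as applying to district-level exposure among mothers on monitored public supplies.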